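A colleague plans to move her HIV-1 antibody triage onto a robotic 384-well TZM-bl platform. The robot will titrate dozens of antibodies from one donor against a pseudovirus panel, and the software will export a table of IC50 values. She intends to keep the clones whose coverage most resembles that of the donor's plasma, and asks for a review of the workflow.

The export needs changing. It gives the same empty cell for an inactive clone and for one whose inhibition levels off below 50%, yet the second kind can follow the plasma across most of a panel. CAP248-2B does so in TZM-bl assays, and automation does nothing to rescue such a clone from a 50% rule.

She should have the software display replicate curves wherever a plasma-sensitive virus lacks an IC50. If they rise and flatten between 20% and 50%, well above an irrelevant antibody, she should rescore the full panel at absolute IC20, the concentration that removes 20% of infection. Maximum inhibition, IC50 and IC80 belong in the export too.

The plate layout needs both the irrelevant antibody and some weak neutralizers. Calls are unreliable where the former reaches 20%, and the latter should stay narrow.

To learn whether her own clones match, she should compare their calls with plasma ID50 titres beyond 1:100 and compute Spearman's correlation. She should retain clones with overlapping calls and a strongly negative correlation between IC20 and ID50.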